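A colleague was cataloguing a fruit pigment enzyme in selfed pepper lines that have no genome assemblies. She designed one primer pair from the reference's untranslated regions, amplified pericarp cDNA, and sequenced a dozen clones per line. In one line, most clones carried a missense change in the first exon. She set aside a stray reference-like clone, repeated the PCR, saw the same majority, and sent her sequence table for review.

Amplify every line with a second, non-overlapping forward primer before accepting this table. One of the two should lie close to the start codon and the other farther up the 5′ untranslated region (UTR), each run separately with the existing reverse primer.

Her repeat preserved any preference the first primer had. Even a selfed line can express duplicated first exons joined to common downstream exons, and differences between their UTRs can skew amplification enough to reverse the majority. Picking more colonies would leave that skew intact.

She should clone all product sizes and read about twelve clones per reaction, counting each reaction separately. The stray clone belongs back in the analysis: a distinctive UTR would suggest another copy, and it may reappear with the new primer.

A line keeps its single entry if both primers support it and no alternative recurs, splice variants aside. Other lines need genomic sequencing, including the upstream region, to assign transcripts to copies or alleles and list all confirmed forms. Calling the missense form predominant would require 5′ RACE from a shared exon.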